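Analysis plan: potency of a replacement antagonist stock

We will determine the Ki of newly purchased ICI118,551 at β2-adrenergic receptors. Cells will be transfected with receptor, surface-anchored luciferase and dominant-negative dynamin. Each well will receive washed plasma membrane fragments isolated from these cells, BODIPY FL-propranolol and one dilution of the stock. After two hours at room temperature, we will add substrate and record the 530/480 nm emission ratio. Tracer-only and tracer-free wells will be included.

These ratios reflect both receptor density around the luciferase and tracer occupancy. In living cells at room temperature, low ICI118,551 concentrations can raise them despite dynamin inhibition, possibly through receptor delivery to the surface, which calls for incubation on ice. Our wells contain isolated membranes, which have no such traffic. We will therefore keep the room-temperature incubation. We will subtract the tracer-free ratio, normalize to tracer alone, fit a one-site curve and calculate Ki = IC50/(1 + [tracer]/Kd), using the tracer's room-temperature Kd in these membranes.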